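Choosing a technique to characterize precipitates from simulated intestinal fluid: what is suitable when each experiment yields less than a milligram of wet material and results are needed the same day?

I'd use Raman microscopy. It needs only micrograms, tolerates water, and usually distinguishes polymorphs, hydrates, salts and amorphous drug within minutes.

1. Centrifuge for about 5 minutes at 10,000 g, ideally at 37 °C, and remove the supernatant. Avoid washing or drying, which can change the form.
2. Smear the pellet on a slide and check it under crossed polarizers. Birefringence suggests crystals, even in round droplets, although very fine ones can look dark.
3. Keep it wet under a quartz coverslip and measure five to ten spots. Start at 785 nm with roughly 10 mW and three 10 second accumulations.
4. Compare with the starting drug, other known forms, amorphous drug and blank medium. Call it amorphous only if the whole spectrum matches the broad amorphous bands and you see no birefringence, since a polymorph missing from your references can share a band position with amorphous drug.

Measure promptly and repeat the first spot and polarizer check at the end, since precipitates can crystallize while you work.

If fluorescence swamps the signal, try ATR-FTIR with the medium subtracted. For an unfamiliar crystal form, capillary or transmission X-ray powder diffraction is more conclusive, although this little material may need a scan of an hour or more. DSC is a poor fit because water dominates the trace.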